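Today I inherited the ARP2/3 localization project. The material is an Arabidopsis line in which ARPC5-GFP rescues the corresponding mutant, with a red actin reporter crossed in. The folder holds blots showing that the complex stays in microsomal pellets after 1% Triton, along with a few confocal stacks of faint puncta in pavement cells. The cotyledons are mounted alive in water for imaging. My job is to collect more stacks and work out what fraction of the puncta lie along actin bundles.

I should first settle on one set of acquisition settings and use it for both this line and seedlings without GFP, so I can tell faint puncta from autofluorescence.

Faint ARP2/3 does make me think of extraction. During immunostaining, detergent can strip the complex from aldehyde-fixed leaf cells, however well it resists Triton in microsomes. For that work I would apply the crosslinker MBS before and during fixation, after which dilute Triton is tolerated. But these cotyledons are alive in water. Their membranes are intact, and the only Triton was in a separate biochemical sample. Nothing is washing the complex out, so I have no reason to crosslink.

I will carry on with ordinary live imaging, mounting gently, keeping laser power low and capturing both channels close together in time. After checking bleed-through, I will count puncta on bundles and compare that fraction with randomized positions within the cytoplasm. I will report the result as proximity, since touching a bundle does not establish nucleation.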